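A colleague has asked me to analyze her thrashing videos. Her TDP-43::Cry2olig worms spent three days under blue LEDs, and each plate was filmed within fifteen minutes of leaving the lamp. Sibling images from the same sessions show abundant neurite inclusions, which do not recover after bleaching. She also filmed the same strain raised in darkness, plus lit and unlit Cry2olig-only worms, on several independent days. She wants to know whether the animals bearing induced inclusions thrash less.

Inclusions of this kind can show no bleaching recovery six hours after lights-off and nevertheless disperse at around twelve, leaving mostly nuclear fluorescence later on. That would matter if the worms had waited overnight. Experience differs across labs, so for a delayed assay I would check the lifetime by counting inclusions in separate cohorts.

Here the wait was at most fifteen minutes, and the sibling images show inclusions at filming time. I can accept her group labels and run the ordinary analysis.

I will mask the filenames, count thrashes over an equal interval for each worm, and average by plate. Next I will estimate the lit-minus-unlit difference for the fusion strain, with experimental day as a block. Its own dark group is the right baseline because the fusion impairs movement even without induction. I will then subtract the corresponding Cry2olig-only difference to account for light and clustering of the tag.

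I will report that contrast with a confidence interval, describing the illuminated fusion animals as carrying inclusions when tested. No extra time course is needed.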